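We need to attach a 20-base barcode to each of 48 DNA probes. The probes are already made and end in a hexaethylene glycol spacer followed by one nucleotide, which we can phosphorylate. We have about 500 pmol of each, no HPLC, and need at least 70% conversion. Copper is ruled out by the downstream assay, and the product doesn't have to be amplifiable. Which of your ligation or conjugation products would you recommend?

I'd recommend high-concentration T4 DNA ligase with a DNA splint, which uses your existing probes without copper or HPLC. A single nucleotide beyond a spacer is a difficult substrate, so confirm 70% on two or three probes before ordering all the barcodes.

Assuming that nucleotide is at the 5′ end:

1. Phosphorylate with T4 polynucleotide kinase and 1 mM ATP for an hour at 37°C, then heat-inactivate and desalt.
2. Design splints pairing with the barcode's 3′ end, the lone nucleotide and about 15 probe bases. Put two unpaired thymidines opposite the spacer to match its span. Avoid longer adenine fillers, which probably stack and hold the junction out of reach. A shared barcode tail reduces the number of splints needed.
3. Anneal 33 pmol probe with 1.25 equivalents each of splint and unphosphorylated barcode in 10 µL. Add ligase to 4 µM and incubate overnight at 20°C. Keep ATP at or below 33 µM, since more strands the adenylated intermediate.
4. Measure conversion by denaturing PAGE, covering each terminal base in your set, since dA and dT may fall well short of dC and dG. Then scale up in batches. Gel-purify if leftover oligos would interfere.

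If conversion falls short, check phosphorylation by mass spectrometry and try three thymidines or 10% PEG 8000. If the nucleotide is at the 3′ end, leave it unphosphorylated, phosphorylate the barcode instead and retest the filler length.

The fallback is copper-free click between azide probes and DBCO barcodes. It usually gives high conversion, but is best done by reordering the probes with the azide installed.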